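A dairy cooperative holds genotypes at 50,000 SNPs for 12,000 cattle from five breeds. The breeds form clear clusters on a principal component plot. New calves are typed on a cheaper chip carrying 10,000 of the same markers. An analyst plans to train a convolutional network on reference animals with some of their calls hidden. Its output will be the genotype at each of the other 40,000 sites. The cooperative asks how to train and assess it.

Hiding calls is a weak strategy when it is the only source of positive pairs for a contrastive ancestry map. There the network is rewarded for matching two views of one animal, possibly by its exact fingerprint, and random one-allele changes should be the main augmentation.

Here, however, the output is the genotype at each absent site. This is imputation, with no views to match. Hiding known calls reproduces the very task that the network will face, so the analyst should proceed with ordinary masking.

1. Align both chips to the same genome build and allele coding. Remove unreliable markers and samples, and order the markers along each chromosome.
2. Divide the reference animals into training, validation and test sets. Reserve the youngest for testing, so that their relationship to the training herd resembles that of future calves.
3. Hide the 40,000 sites absent from the cheaper chip. Also hide a few of the remaining calls, at that chip's usual failure rate. Leave all visible genotypes as measured.
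4. One-hot encode the three genotypes and the missing state. Have the network return three genotype probabilities at every site.
5. Minimize cross-entropy, the mean of −log P(true genotype), over hidden sites with known calls. Stop training when validation loss no longer improves.
6. Mask the test animals in the same way, and calculate each predicted dosage as P(1) + 2P(2). Report its squared correlation with the measured genotype by breed and allele frequency, because simple agreement flatters performance at rare variants.
7. Run an established haplotype-based imputation program on the same split. Adopt the network only if it performs at least comparably, and flag poorly predicted sites.

Exact neighboring genotypes carry the linkage information on which imputation depends. Altering them at high rates would degrade the evidence that this network needs.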